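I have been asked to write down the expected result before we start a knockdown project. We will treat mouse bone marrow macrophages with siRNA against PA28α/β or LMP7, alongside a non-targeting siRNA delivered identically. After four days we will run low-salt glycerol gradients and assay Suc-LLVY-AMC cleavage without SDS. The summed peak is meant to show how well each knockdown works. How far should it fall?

Transfection itself might stimulate the macrophages, but the non-targeting control accounts for that.

What gives me pause is that I am being asked to convert the amount of one ingredient into the performance of a whole population of complexes. That conversion needs the ingredient to limit the signal. If other complexes do most of the work, or a relative takes the empty place, even complete removal may hardly register.

For PA28, I can't borrow the large stimulation seen with purified cores. Its removal from macrophages can change the peak only slightly, even with low salt and no SDS. Perhaps 19S-capped particles carry the signal, though that is untested. For LMP7, standard β5 moves in, and I can't even predict a direction: accounts of lower, unchanged and higher cleavage remain unreconciled. We could easily abandon two good siRNAs as failures.

I will write that the PA28 peak may be nearly normal, that the LMP7 peak is uncertain, and that neither measures knockdown. Every sample needs blots for both proteins, with PA28β in unfractionated lysate as the PA28 marker. The evidence is thin and varies between groups, so I will first put wild-type cells and both knockouts through our own gradients. I will assay with about 100 μM substrate for 30 minutes at 37°C and express each summed peak relative to wild type. That should reveal what complete loss does here, although a partial, acute knockdown may differ. We will choose our siRNAs by how much of each band they remove.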